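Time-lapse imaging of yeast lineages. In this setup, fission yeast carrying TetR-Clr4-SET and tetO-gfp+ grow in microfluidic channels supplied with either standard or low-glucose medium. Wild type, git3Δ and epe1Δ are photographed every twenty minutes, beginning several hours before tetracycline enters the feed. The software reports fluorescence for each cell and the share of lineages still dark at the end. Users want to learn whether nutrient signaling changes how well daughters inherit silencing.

1. Compare pre-tetracycline intensity distributions with silenced wild type, using GFP-free cells to define dark. Unlike epe1Δ, git3Δ and low glucose can weaken starting silencing here despite increasing native boundary spreading. Evidence is limited, so check each channel.
2. Where distributions match, divide the final dark fraction by the initial one. Compare by divisions, because slow growth exaggerates persistence.
3. Where cells start brighter, record an initial silencing defect with inheritance unresolved. Lineages that finish dark cannot simply be scored as remembering, and dividing by the starting fraction does not equalize their chromatin.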